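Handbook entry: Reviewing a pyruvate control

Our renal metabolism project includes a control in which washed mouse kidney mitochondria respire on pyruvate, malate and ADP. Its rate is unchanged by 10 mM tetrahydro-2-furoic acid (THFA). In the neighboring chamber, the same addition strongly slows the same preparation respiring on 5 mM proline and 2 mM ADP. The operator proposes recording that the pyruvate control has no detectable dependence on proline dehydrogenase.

Accept the proposed entry after the normal review.

1. Identify the inhibitor, because an unchanged rate is informative only if the compound works in that tissue. False reassurance arises with S-5-oxo, which at 10 mM inhibits proline respiration in mouse liver mitochondria but leaves kidney nearly unaffected. This run used THFA, which is active in both, so that concern does not apply.
2. Look at the positive control, because it shows whether the stock was effective that day. The proline chamber already establishes this for the very same mitochondria.
3. Calculate percentage inhibition as 100 × (rate before − rate after) ÷ rate before. Use steady stretches of the trace, since injections briefly disturb the signal. A value within ordinary drift counts as no detectable effect.
4. Record the conclusion together with the substrates, because it applies to those conditions. Respiration on pyruvate and malate does not detectably require proline dehydrogenase, although the preparation can use that enzyme when given proline. Continue with the scheduled samples.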